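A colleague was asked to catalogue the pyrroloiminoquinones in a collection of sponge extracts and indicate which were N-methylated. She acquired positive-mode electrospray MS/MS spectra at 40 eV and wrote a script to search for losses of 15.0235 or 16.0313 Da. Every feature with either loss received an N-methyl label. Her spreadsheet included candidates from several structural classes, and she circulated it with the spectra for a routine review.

Review: The labels need rebuilding, because both losses also occur in pyrroloiminoquinones that contain no methyl group. Rearrangement of the common core is the apparent cause, and narrowing the search window will not remove chemically identical losses.

After measuring mass bias on known compounds, she should sort features by class. HCN and CH₃NO losses suggest unbranched makaluvamines, ions at m/z 249–251 suggest discorhabdins, and an ion near 211.04 suggests tsitsikammamines.

Most importantly, the script should seek a 14.0157 Da increase over the unmethylated parent in precursor and core fragments together. In tsitsikammamines, for instance, the fragment near 145.03 moves to about 159.05. It must allow 77.9105 Da per retained bromine, and she should consider O-methyl, S-methyl and side-chain explanations.

Concordant evidence or a reference match justifies "putative N-methyl" or "putatively unmethylated". Anything resting on the losses alone stays unassigned.

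These criteria are unvalidated, and discorhabdins have no established N-methyl marker. She should test the script on methylated and methyl-free standards. Fixing a methyl's position requires NMR or a standard matching in retention time and spectrum.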